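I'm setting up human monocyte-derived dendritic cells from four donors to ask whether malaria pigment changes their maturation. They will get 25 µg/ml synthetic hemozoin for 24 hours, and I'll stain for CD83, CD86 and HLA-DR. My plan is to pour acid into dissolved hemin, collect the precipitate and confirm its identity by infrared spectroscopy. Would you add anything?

I would change the synthesis and add natural pigment. Pouring in acid favours aggregates of tiny crystals, which share their characteristic infrared bands with parasite-sized synthetic ones but are more potent per microgram in a macrophage line from mice. That order may not hold in human dendritic cells, so test it.

Make a reference batch by adding propionic acid to the stirred alkaline hemin drop by drop for 20 minutes, to around pH 4, then leaving it still at 70°C for 18 hours. After washing and drying, confirm uniform 0.8–1.0 µm crystals by scanning electron microscopy. Compare both batches within each donor at 5, 25 and 50 µg/ml using your maturation markers, and move to the reference if they keep disagreeing.

Then run your chosen batch against natural pigment with the same amount of heme per well. A weak synthetic response could mislead you, since acid-precipitated material of undetermined size can miss the IL-1β rise that natural pigment causes in human monocytes. Use synthetic crystals for markers that agree. For the rest, report the difference and base your conclusion on natural pigment.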